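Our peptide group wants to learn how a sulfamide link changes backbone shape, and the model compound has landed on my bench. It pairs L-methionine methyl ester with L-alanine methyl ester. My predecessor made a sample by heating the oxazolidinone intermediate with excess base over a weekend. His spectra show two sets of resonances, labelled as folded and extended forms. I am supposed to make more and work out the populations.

Before calling these conformers, I have to rule out two different compounds. A weekend with hot base could have epimerized either residue, and full scrambling would give two diastereomers in roughly equal amounts. Integrating would then tell me nothing about folding. There is little precedent, and none I know of for this pair, so I need authentic samples.

I will make both the L,L compound and its D-methionine counterpart by a route that avoids warming anything with base. Sulfuryl chloride can attack methionine's sulfur, so alanine is the partner to activate. Its hydrochloride gets 3.3 equivalents in acetonitrile, with no base, for 24 hours at 60 °C, vented through a trap. I will evaporate thoroughly, take the sulfamoyl chloride into ether, filter and concentrate. On a small scale first, I will chill it in dichloromethane with 1.1 equivalents of methionine ester salt, finish with about 2.1 equivalents of triethylamine, and stop after 30 minutes at room temperature.

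I will check each product's spectra before and after chromatography, then spike the old sample. If the D-methionine compound boosts just one set of resonances, those labels need correcting.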